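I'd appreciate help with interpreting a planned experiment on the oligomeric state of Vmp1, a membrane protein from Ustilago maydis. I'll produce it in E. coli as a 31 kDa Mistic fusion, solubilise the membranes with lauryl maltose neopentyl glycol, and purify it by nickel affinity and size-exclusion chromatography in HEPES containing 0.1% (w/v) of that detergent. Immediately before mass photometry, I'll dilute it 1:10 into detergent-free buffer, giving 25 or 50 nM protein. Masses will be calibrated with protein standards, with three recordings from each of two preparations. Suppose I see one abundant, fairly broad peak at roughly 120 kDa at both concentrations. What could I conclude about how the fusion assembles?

A mass of 120 kDa is close to four 31 kDa subunits, but mass photometry detects scattering from any particle that lands, including detergent. After dilution, lauryl maltose neopentyl glycol remains at 0.01%, or about 100 μM, roughly ten times its critical micelle concentration. At roughly a hundred to a few hundred molecules per micelle, that leaves several hundred nanomolar to one micromolar micelles, against at most 25 or 50 nM protein particles. Empty micelles should therefore dominate, and their apparent mass can fall in this very range. An unchanged peak at both protein concentrations is expected if the detergent is unchanged.

Bound detergent creates a second ambiguity. It can add many tens of kilodaltons, which protein standards do not correct for, so even a protein-containing particle of 120 kDa could be a monomer or dimer.

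The peak would support no conclusion about assembly, and most likely represents mainly empty micelles. The first test is an identically diluted, protein-free column buffer, which will probably give a similar peak. Stoichiometry would be better determined by size-exclusion chromatography with light scattering, ultraviolet and refractive-index detection to separate protein from detergent mass, or by native mass spectrometry. Any oligomer found should then be checked without Mistic, which can itself associate.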